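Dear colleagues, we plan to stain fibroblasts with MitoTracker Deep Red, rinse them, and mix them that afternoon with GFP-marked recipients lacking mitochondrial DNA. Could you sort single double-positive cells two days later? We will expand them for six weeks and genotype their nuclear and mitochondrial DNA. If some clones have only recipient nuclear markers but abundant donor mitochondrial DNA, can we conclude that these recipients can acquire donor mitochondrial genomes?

Thank you for the plan. Stray donors are the usual worry in such a sort, but your nuclear genotyping would expose them.

You are selecting on a label that can leave its carrier, and such labels turn up in places the carrier never reached. Freshly stained donors do leak MitoTracker into their neighbours, so some sorted cells may have received only dye. Anyone reporting the double-positive fraction as a transfer rate would first need to rest the donors for about a day in dye-free medium.

Your conclusion, however, rests on DNA. Leakage may cost you some wells, but it cannot put a donor genome into a recipient or maintain one through six weeks of division. Those clones would establish that acquisition happens, though not its frequency or route. Stain and mix on the same day as planned, and book the sort for two days afterwards.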